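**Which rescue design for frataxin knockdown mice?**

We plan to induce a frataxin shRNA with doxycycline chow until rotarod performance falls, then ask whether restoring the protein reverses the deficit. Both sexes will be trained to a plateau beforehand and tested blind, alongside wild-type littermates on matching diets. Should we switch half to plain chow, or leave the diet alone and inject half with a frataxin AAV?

**Best answer**

Practice effects are the usual objection to repeated rotarod testing, but training to a plateau largely deals with those.

I'd look harder at the fact that your first option changes two things at once: it releases the gene and ends a drug exposure. When a drug burdens the same system that a deficiency has weakened, deficient animals may suffer at a dose that healthy ones tolerate. Stopping it then helps only the deficient group, just as a true rescue would.

Doxycycline inhibits mitochondrial translation, and frataxin is a mitochondrial protein. Plain chow could therefore make frataxin look more effective than it is, and neither your littermates nor a significant genotype × withdrawal interaction would expose the error. This sensitivity is inferred, and results differ between labs, so test it in your colony.

Take the second option, because restoring the protein while doxycycline continues lets you attribute a benefit to it. Recode the cDNA to escape the shRNA, and pilot doses for near-normal expression in the target tissue without overloading the heart. Intravenous AAV8 at 3 × 10^14 vector genomes/kg can normalize the brain yet push the heart past twentyfold and kill mice.

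Randomize impaired animals, balanced for performance, to restoring or empty vector, and keep withdrawal as a third arm. Follow them for about twelve weeks, measuring tissue frataxin at baseline, early in recovery and at the end. Improvement with the vector supports rescue, whereas improvement only on plain chow, especially before protein returns, implicates the drug.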